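How far can a labelled molecule be trusted to imitate the original? A soluble peptide can become unusable in a binding assay once a fluorescent dye is added, because it no longer dissolves. Keeping the dye clear of the binding motif is no guarantee, and the cause is unknown.

The A2A adenosine receptor, with a bulky tag on its long internal tail, binds blockers normally but becomes much less sensitive to activators, probably because its signalling partner is impeded. In both cases, a sensible-looking attachment changes an essential property.

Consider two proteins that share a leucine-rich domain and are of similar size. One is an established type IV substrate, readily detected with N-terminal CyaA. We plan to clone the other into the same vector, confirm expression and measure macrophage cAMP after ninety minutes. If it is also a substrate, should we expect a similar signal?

A single labelled form is again standing for the original, although labelling can disable one function and spare others. Like the receptor's blocker binding, expression may be normal while the activity of interest fails. The signal could be similar or absent, and absence would tempt us to declare that the relatives have different destinations.

Proteins sharing a domain can prefer opposite CyaA orientations, and some are efficiently delivered only with the reporter at the C-terminus, where signals usually reside. Build both fusions under one promoter, and assay each in wild type and a secretion mutant. One negative is inconclusive. Report "translocation not detected" only if both are expressed and negative while controls work.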